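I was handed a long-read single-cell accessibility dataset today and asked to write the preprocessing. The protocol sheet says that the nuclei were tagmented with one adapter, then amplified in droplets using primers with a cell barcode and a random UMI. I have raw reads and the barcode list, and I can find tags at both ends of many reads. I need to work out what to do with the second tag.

Having just one adapter means each strand's ends can pair. The bare end probably then copies the strand's own tag, so I should expect mostly identical UMIs, far above the 4^(−L) chance rate for length L. Those reads are healthy, and the second copy gives me a way to fix sequencing errors.

I'll reverse-complement one tag, compute edit distances, and pick a limit that UMIs shuffled within cells rarely meet. Close pairs get a quality-weighted consensus, while distant pairs stay in unmerged. Four in five matching is only a one-platform guide, so I'll count for myself.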